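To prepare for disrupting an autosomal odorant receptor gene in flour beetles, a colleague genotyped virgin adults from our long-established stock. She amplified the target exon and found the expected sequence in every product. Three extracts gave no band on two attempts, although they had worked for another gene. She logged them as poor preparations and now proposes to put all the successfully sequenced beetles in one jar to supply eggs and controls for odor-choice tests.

Review: Keep the beetles apart for now. Extracts that amplify another gene contain usable DNA, so those three animals may lack the target or a primer site on both chromosomes. If so, heterozygotes are probably much more numerous, and each would have passed her screen on the strength of its one normal copy. Their descendants could put receptor mutants into the control group and shrink the apparent knockout effect.

She should rerun the three with fresh target primers, a neighboring exon and an unlinked control. Recovery with new primers would point to a local primer-site problem. Failure across adjacent sites suggests a deletion, which she can map outward and confirm by sequencing cDNA between retained exons.

The essential addition is evidence of two copies in every breeder. She should quantify the target against a single-copy autosomal locus, check that the assay resolves a twofold difference, and keep beetles near 1 while excluding those near 0.5. Cleared beetles should be mated in single pairs, with their progeny retested before sharing a jar. A deletion is still only a possibility in this stock, but her traces cannot exclude it.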